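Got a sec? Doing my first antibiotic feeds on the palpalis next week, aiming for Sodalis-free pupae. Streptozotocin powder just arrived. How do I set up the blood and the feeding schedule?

I'd start with 0.5 µg/ml streptozotocin in your usual sterile defibrinated blood at every feed. Keep it low, because 2.5 to 20 µg/ml can shrivel the ovaries and stop deposition after the first larva, even when Wigglesworthia, which the mothers need to stay fertile, is unharmed. Those doses apply to morsitans and palpalis may differ, so run it as a pilot.

Store the powder dry and dark at minus 20 °C. It is a probable carcinogen, so weigh it in a fume hood with gloves and treat leftover blood as cytotoxic waste. Preweighed portions save time, because it degrades quickly in solution and needs making fresh for every feed. Dissolve it at 10 mg/ml in cold citrate buffer (50 mM, pH 4.5), dilute 1 in 40 in the same buffer to 0.25 mg/ml, filter sterilise, and mix 100 µl of that into 50 ml of blood just before feeding. Use a dedicated membrane at 35 to 37 °C and give the flies 10 to 15 minutes in dim light.

Start with newly emerged females from their first meal, mate them at about three days with week-old males, and hold them at 24 to 25 °C and about 75 to 80% humidity. Feed at least three times weekly and check that they engorge. With about 30 females per group, compare continuous treatment at 0.25, 0.5 and 1 µg/ml with a buffer-only control.

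Expect the first larvae around day 18 to 20, then one per female every nine or ten days. Keep all pupae, labelled by cage and date. The first may be likelier to carry Sodalis, but they could be all you get if the dose is too high, so don't discard them. Test some emerging adults from each batch by qPCR for both Sodalis and Wigglesworthia, with stock flies as positive controls. Breed the rest from clean batches on drug-free blood using separate equipment, and confirm the cure in their offspring.

Choose the lowest dose that gives cured offspring with normal deposition through at least the second cycle. If deposition falls well below the controls, check the ovaries and Wigglesworthia, and halve the dose with fresh females. Adding 1% yeast extract may help if Wigglesworthia is depleted. Don't substitute ampicillin, which tends to leave offspring with Sodalis but without Wigglesworthia.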